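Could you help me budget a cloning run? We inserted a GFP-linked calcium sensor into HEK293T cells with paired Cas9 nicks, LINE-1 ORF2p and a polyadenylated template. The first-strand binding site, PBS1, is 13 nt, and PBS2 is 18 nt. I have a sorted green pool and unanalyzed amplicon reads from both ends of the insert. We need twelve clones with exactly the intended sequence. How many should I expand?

Most people would pick twelve green clones plus a few spares. That will probably leave you short, because faulty junctions still allow expression. ORF2p prefers poly(A) and tolerates mismatches, so first-strand synthesis apparently often begins on the tail. With your design, about half the PBS1 reads may carry indels even if PBS2 is nearly perfect.

1. For each junction, calculate indel-free reads divided by all quality-passing reads. Make sure size selection and analysis retain insertions of tens of bases and 40–80 bp deletions.
2. Align common faulty alleles to the whole RNA. Extra sequence from between PBS1 and the tail suggests tail priming.
3. Assuming one insertion per clone and independent errors, divide twelve by the product of the two clean fractions. Fractions of 0.5 and 0.95 mean about 25 clones on average, so add a margin.
4. If tail-derived inserts dominate, consider rebuilding with both sites near 30 nt. PBS1 may reach roughly 80% clean without losing efficiency, whereas 50 nt can lower yield. This is not well established across loci, so remeasure both ends.
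5. Confirm your chosen clones with spanning long reads.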